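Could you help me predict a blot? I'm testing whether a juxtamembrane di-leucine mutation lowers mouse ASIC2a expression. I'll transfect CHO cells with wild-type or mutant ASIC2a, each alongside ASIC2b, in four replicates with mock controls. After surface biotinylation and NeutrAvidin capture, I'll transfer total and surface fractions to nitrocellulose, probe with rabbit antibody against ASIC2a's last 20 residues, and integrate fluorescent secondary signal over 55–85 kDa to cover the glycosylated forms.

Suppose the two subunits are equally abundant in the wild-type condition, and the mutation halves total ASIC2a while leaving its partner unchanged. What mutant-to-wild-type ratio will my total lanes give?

My first thought is that halving the protein should halve the signal, but that requires everything I count to be ASIC2a. ASIC2a and ASIC2b are splice variants of one gene. They differ at the N-terminal end and share the rest, including the last 20 residues. This antibody will therefore recognize both, with essentially equal efficiency on a denaturing blot.

Can I separate them by size? ASIC2a is roughly 58 kDa and ASIC2b roughly 63 kDa before glycosylation, which shifts and broadens the bands. Both fall inside 55–85 kDa, so the integration adds them together.

I then wonder whether the ASIC2b contribution cancels, since it is identical in both conditions. It doesn't, because it is added to both numerator and denominator, pulling the ratio towards one. Subtracting mock lanes won't help if they lack both subunits. At equal abundance, this is half the wild-type signal, far too much to ignore. The wild-type lane contains one unit of each subunit, while the mutant lane contains half a unit of ASIC2a and one of ASIC2b.

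I therefore predict a ratio of 1.5/2, or about 0.75, so a true 50% reduction will look like 25%. The surface lanes will also report both subunits. To recover the true 0.5, I would use an antibody against the unique ASIC2a N-terminus, or tag ASIC2a alone, and confirm that cells expressing only ASIC2b give no signal.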